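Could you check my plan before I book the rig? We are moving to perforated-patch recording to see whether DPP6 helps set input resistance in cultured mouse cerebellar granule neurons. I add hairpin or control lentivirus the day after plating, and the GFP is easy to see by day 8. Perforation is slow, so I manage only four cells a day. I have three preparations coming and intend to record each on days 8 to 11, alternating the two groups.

Each resistance you measure reflects the channels that neuron has working on that day. At days 8–10, granule neurons are still developing electrically. They settle at about two weeks, when losing DPP6 changes resting conductance much more. Perforated patch preserves the cytoplasm and alternating groups handles drift, but neither supplies an effect that has yet to develop.

1. Move your bookings to days 14–18 after plating. Arrange feeding and spare coverslips accordingly, and add preparations if you need more cells.
2. Confirm that controls fire strongly and repetitively without sodium channel blockers, and that resting potential and input resistance have stopped trending across days.
3. Keep alternating groups. Apply small steps near rest, calculate G = ΔI/ΔV, and record capacitance, resting potential and threshold current.
4. Look for depolarisation and higher input resistance with unchanged capacitance, then test rescue with hairpin-resistant DPP6.

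The evidence for this timing is qualitative and limited. If your culture protocol is unfamiliar, pilot both groups around days 10, 14 and 18, then fix the window before the main comparison.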